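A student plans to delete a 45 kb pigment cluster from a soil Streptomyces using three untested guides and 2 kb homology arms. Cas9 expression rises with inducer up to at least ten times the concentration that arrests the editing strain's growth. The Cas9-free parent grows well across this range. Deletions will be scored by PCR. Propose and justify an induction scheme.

Model answer: The candidates probably differ in efficiency, and the test strength will determine which are seen. A setting sufficient for the best can leave the rest indistinguishable from background. For example, an antibody stain validated on tumour cells with abundant cytokeratin misses most cells that carry only a little.

Prolonged induction at a growth-permitting dose is the counterpart of that faint stain. Weak guides, probably limited by Cas9, could give no deletions and be wrongly rejected.

The concentration that arrests growth need not cap editing, because brief exposure demands only survival. Myxococcus can recover from a much stronger pulse, but both recovery and benefit must be checked in Streptomyces. The student should grow cells uninduced, wash them, and test a few concentrations around five times the arresting level for one generation, then plate without inducer. Survival and confirmed deletions should be compared with uninduced and mildly induced controls, using about 300 colonies to detect 1% editing. No guide should be rejected before this pulse test.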